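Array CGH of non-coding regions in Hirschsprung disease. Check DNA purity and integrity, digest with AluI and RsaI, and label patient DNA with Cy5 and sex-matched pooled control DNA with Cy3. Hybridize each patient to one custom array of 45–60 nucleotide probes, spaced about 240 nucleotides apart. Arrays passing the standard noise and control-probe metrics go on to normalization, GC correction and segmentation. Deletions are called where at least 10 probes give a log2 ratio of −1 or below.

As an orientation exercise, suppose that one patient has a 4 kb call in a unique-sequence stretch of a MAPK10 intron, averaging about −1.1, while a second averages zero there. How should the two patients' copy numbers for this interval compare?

Let's follow this stretch of DNA from the tube to the ratio. MAPK10 is autosomal, so we expect two copies in the reference, and pooling dilutes any one donor's rare variant. Both patients are compared with essentially the same baseline.

First we digest. Could sequence be present but lost to the measurement? A variant that creates an AluI or RsaI site, or mismatches a probe, can weaken the signal at one or two probes. But 4 kb at 240-base spacing gives us about 17 probes across many separate fragments, and we would need most of them to lose half their signal together. That is very unlikely, and the integrity check argues against degradation.

Next we label and hybridize. Overall differences in dye incorporation or Cy5 fading are removed by normalization, and GC correction handles most composition bias. Unique sequence gives the fragments little opportunity to bind elsewhere, and stray signal from other loci would tend to hide a deletion. A bubble or scratch affects a patch of the slide, whereas genomic neighbours are normally scattered across it. The second patient's zero also argues against these probes always reading low.

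Finally we average and segment. With rough probe noise of 0.2, the mean of 17 probes is uncertain by about 0.05. Even if correlated noise triples that, −1.1 is about seven standard errors from zero, while remaining close to the −1 expected for one copy out of two. Losing both copies would leave only background and give a far more negative ratio. Our cutoff could miss a true deletion reading −0.9, but that doesn't affect a patient at zero.

So the first patient should have one copy of this interval, a heterozygous deletion, and the second should have the normal two. We would expect qPCR to show about half the dosage in the first patient.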